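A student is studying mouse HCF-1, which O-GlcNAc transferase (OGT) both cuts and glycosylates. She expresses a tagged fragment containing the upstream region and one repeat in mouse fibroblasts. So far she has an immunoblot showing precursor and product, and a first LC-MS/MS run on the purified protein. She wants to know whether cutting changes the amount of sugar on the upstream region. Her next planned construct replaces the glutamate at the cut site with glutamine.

**1. Why could her planned construct give the wrong answer?**

The glutamate weakens the repeat's binding to OGT loaded with UDP-GlcNAc. Replacing it, even with glutamine, creates a site that binds more tightly and cannot be cut. Upstream glycosylation can then fall, probably because OGT is held on the repeat, and she would wrongly conclude that cleavage promotes glycosylation.

**2. What should she build and measure?**

Above all, she should block cleavage by disrupting docking. That means changing repeat threonines 17, 19, 21 and 22 to alanine while keeping glutamate 10. A second construct should lack the whole repeat. The glutamine mutant serves only as a comparison for trapping.

Before ordering, she should check peptide coverage. If usable tryptic peptides require added lysines, these go into every construct, and she must verify that they alter neither cleavage nor overall glycosylation.

Next, she should confirm that the mutants stay uncut and compare OGT binding with UDP-GlcNAc present, since using UDP or no cofactor hides the tighter binding. She should also check that the mouse upstream region binds OGT alone.

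Finally, she should analyze wild-type precursor, product and each mutant separately by LC-MS/MS, comparing distributions for the same upstream peptide:

Glycoform fraction = signal of that glycoform / summed signal of all forms, including the unmodified one.

**3. How should she interpret the distributions?**

A decrease confined to the glutamine mutant indicates a mutation artifact. Agreement among docking mutant, deletion, precursor and product argues that cleavage has little effect. A change shared by the docking mutant and deletion could reflect either lost cleavage or lost recruitment.

The evidence for the artifact is thin and comes from overexpressed fragments. Tighter binding is known in vitro, but trapping in cells is inferred, so she should judge any decrease against her own replicate variation.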